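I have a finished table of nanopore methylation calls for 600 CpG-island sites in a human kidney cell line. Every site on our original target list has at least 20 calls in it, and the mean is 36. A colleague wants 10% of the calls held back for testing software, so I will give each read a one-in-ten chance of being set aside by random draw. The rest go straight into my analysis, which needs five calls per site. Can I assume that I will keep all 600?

Apply the binomial calculation to your least-covered site, since it sets the worst case. With N calls in the table, the number you keep follows Binomial(N, 0.9). A site with 20 calls keeps 18 on average and would have to lose at least 16 to fall below five. The chance of that is less than one in a trillion, so the chance of losing any of your 600 sites is less than one in a billion.

Removing a tenth of nanopore calls does cause trouble when they are chosen for low confidence. Uncertain calls gather at particular sites, often in islands, and those sites can be emptied while mean depth barely moves. Your holdout is chosen by a random draw that takes no account of confidence, sequence or methylation state. Any earlier processing has also left every intended target with ample calls.

Go ahead with the split as planned. Save the random seed, apply your usual five-call rule, and plan precision around 90% of each site's present count, or about 32 calls on average.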